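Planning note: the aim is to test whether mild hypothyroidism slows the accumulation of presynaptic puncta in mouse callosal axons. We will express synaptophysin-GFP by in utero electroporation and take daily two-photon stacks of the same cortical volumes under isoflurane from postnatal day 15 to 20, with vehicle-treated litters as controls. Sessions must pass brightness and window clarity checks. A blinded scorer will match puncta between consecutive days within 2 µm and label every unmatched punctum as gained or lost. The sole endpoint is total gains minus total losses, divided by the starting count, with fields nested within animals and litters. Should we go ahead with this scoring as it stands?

Each punctum detected on a given day is either matched to one from the previous day or labelled as gained, and each earlier punctum is either matched or labelled as lost. The obvious worry is that synaptophysin clusters move and the young cortex deforms, so a persistent punctum may shift by more than 2 µm. It then contributes one false loss and one false gain, which cancel. Wrongly matching two different puncta removes one of each, which also cancels.

With one-to-one matching, gains minus losses for any interval is exactly the change in count. Summed over the series, the intermediate days drop out, leaving the day 20 count minus the day 15 count. The endpoint is therefore fractional net accumulation, independent of the matching radius. A punctum missed on day 17 and recovered on day 18 has no effect, and neither does a transport packet seen only midway through. Such errors would inflate turnover, but turnover is not being reported.

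What can matter is a change in which puncta are counted on the first and last days. Window clouding or altered brightness could move dim puncta across the detection threshold, but the session checks address this, and blinding keeps the scorer's threshold independent of treatment. Small positioning errors carry puncta both into and out of the volume, mainly adding noise. Tissue expansion could carry a few outward, although cortical growth has slowed considerably by this age, and the difference caused by mild hypothyroidism over five days should be smaller still. Repeated isoflurane and reporter expression are shared with the controls, while the nesting respects treatment by litter.

Matching errors pose no material risk to this endpoint, and the remaining counting risks are adequately handled by the design. The scoring should go ahead as it stands.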